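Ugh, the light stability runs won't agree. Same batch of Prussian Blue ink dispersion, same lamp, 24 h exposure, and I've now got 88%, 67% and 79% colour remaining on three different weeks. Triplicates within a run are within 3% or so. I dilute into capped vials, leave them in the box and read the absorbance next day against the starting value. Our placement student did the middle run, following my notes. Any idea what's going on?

My best bet is that the vials get a different light dose each week. Tight triplicates point to something shared by a whole run, and your own two differ by nine points, so it isn't just the student.

1. The light at the vials may vary. Distance, position, orientation and lamp warm-up all matter, even with the same lamp. Fix a rack in place, warm the lamp for 30 minutes and take a meter reading there at the start and end.

2. The colour may be recovering before you read it. Light reduces Prussian Blue to Prussian White, and oxygen turns it back, so headspace, shaking and delay can all change the result. Use one vial type, fill volume and interval between lamp off and reading.

3. The diluent may differ. Prussian Blue fades in even mildly alkaline conditions, and unbuffered dilutions are easily shifted. Use one batch of diluent, match the starting absorbance and record pH before and after. Take the starting value in that diluent straight after mixing, since going from acidic to neutral can cause an instant, reversible drop that looks like fading.

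4. The box temperature may follow the room. Log it in a dummy vial, and add a fan if it wanders.

One run should separate these. Put vials at the usual spot and at the nearest and farthest plausible positions, with foil-wrapped controls beside them. Read immediately, then again after airing and a few hours in the dark. Differences between positions implicate dose, a rebound implicates reoxidation, and loss under foil points to pH, heat or settling. Invert each vial the same way before reading to remove the last of those.

Ask the student to demonstrate their run without prompting, too, as that often reveals what the notes leave open. If the weeks still disagree, include a reference ink in every run and compare samples side by side against it.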